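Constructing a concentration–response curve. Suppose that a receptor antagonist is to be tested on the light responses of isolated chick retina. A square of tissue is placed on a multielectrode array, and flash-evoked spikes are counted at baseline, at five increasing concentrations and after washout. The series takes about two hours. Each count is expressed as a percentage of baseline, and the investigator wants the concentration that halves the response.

This calculation assumes that only the drug changes the response. A square of chick retina puts that assumption at risk, because corners tend to initiate spreading depression. The wave suppresses firing across the piece within minutes. During dosing it can pass for inhibition, and during baseline it distorts every percentage. Curve fitting cannot separate these effects.

Prevention belongs in the dissection. Under infrared light, in oxygenated high-magnesium Ringer, select central dorsal retina that stayed free of folds during flattening. Cut a piece 2–3 mm across, preferring a smaller one to any that includes a fold. Remove every corner before transfer, since magnesium does not fully protect against them. Note the orientation on paper, and trim forceps damage without leaving an angle.

After about 30 minutes of attachment, establish a steady baseline in normal-magnesium Ringer at 37 °C. Exclude series in which a milky front crosses the tissue. Because the support for rounding is observational, confirm stability by running a drug-free piece for the same duration before trusting the fitted concentration.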